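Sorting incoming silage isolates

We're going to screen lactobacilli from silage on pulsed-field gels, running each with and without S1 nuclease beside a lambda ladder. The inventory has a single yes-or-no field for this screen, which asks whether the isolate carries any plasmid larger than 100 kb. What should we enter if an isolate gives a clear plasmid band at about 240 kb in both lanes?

Enter "yes." A band shared by both lanes needs more work when you want an exact count or a topology, since it may hold two plasmids and need not be linear. This field asks only about presence, which is the same in all those cases.

1. Size the band in the S1 lane against the ladder, because opened plasmids run according to their length.
2. Compare that size with the cutoff. A 240 kb band represents at least one qualifying plasmid.
3. Mark the isolate positive and move to the next.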